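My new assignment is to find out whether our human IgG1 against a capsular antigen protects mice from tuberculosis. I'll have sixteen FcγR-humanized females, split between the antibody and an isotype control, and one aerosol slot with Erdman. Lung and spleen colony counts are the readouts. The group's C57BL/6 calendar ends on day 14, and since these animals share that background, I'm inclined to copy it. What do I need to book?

The necropsy date matters most, and the shared background doesn't justify copying it. Two weeks after aerosol infection, untreated humanized mice have lighter lung burdens than wild-type animals, even though they catch up by four weeks. If my controls sit low, a useful antibody may have too little room to separate from them. Day 14 might still work, but I have no counts from this colony to support it and no spare animals.

I'd rather use a schedule that works in this strain. That means requesting about 18 CFU of Erdman, injecting 50 μg intraperitoneally on days −1 and +10, and collecting organs around day 21. Eight mice at two doses each will take 800 μg of each antibody, plus some for syringe losses.

A good antibody can cut lung counts about tenfold on that calendar, though ours may do nothing. I'll compare log lung CFU between the two arms and keep spleens secondary, since they can be below detection then and may show no benefit even when lungs do.

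I'm booking the containment suite for day 21.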